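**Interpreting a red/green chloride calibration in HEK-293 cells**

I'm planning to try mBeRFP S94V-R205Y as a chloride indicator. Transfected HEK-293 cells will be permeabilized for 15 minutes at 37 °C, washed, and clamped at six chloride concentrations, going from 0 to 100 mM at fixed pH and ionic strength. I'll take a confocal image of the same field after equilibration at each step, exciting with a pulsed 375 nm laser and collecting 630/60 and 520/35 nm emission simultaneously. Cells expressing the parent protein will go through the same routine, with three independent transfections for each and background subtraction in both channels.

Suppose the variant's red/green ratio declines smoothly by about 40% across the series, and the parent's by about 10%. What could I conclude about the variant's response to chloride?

You could reasonably conclude that the variant reports chloride ratiometrically in cells over 0 to 100 mM, and responds considerably more strongly than its parent, provided the three transfections agree.

Because chloride rises with each successive image, faster bleaching of the red form than the green could also lower the ratio. However, each field receives only six images, and needs no illumination while it equilibrates. To produce a 40% decline, red would have to lose roughly 10% relative to green with every exposure, which would be severe bleaching for a single confocal image at ordinary settings. The parent receives the same exposures, and even if its entire decline were bleaching, that would amount to only about 2% per image. Mutations can change photostability, but the variant would need roughly five times that differential loss. Bleaching is therefore an unlikely explanation for a response this large.

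The rest of the design supports the direct reading. Holding pH and ionic strength fixed leaves chloride as the relevant change in the solutions, and a background-subtracted ratio collected simultaneously largely cancels differences in expression, cell thickness and laser intensity.

Report the declines as about 40% for the variant and 10% for the parent, with the variation between transfections. The variant's ratio plotted against chloride can serve as your calibration curve at that pH and those imaging settings, with higher chloride giving a lower red/green ratio.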